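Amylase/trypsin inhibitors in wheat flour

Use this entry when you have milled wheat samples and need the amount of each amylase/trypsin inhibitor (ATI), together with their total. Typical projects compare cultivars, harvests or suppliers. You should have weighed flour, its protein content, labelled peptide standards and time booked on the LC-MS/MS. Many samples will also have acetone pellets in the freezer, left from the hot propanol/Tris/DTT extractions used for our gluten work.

Start from flour and extract it with ammonium bicarbonate. Expect the gluten pellets to give lower ATI totals, chiefly through poor recovery of 0.19, 0.53 and WASI, with no advantage for CM types. Their high protein yield is no reassurance, since ATIs contribute only a few percent of it.

1. Mix 50 mg of flour with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. Centrifuge and repeat on the residue. ATIs are salt-soluble, so the gluten need not dissolve.
2. Combine the supernatants and dry them under vacuum. This concentrates the protein without risking precipitation losses.
3. Dissolve in equal volumes of Tris buffer (pH 8.5) and 1-propanol, then add labelled peptides. They compensate for ion suppression, but cannot correct incomplete extraction or digestion.
4. Reduce and alkylate to open the disulfide-rich proteins. Dry again, digest overnight with trypsin and run the samples.
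5. Inspect peptide assignments by hand, since wheat databases are redundant and 0.19 and 0.53 are about 94% identical. With absolute calibration, obtain 0.19 as moles of shared peptide minus moles of a 0.53-specific peptide. Relative measurements need specific peptides for both.
6. Multiply nanomoles in the entire extract by molecular mass in kDa and divide by milligrams of flour to obtain mg/g. Also express ATI per total protein when protein contents differ.
7. Include durum flour. It has little or no 0.19, CM1, CM17 or WCI, so strong signals suggest misidentification.
8. Put representative flours through both preparations in replicate, because results elsewhere are mixed. Compare individual ATIs, then assay the acetone supernatant and re-extract the residue to trace losses, whose cause is unsettled.

If gluten must come from the same extract, use propanol consistently and flag ATI totals as probably low. Do not apply a blanket correction. Bicarbonate recovery is not proven complete, and processed foods and other cereals need their own validation. Some barley ATIs extract better in alcohol or urea.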